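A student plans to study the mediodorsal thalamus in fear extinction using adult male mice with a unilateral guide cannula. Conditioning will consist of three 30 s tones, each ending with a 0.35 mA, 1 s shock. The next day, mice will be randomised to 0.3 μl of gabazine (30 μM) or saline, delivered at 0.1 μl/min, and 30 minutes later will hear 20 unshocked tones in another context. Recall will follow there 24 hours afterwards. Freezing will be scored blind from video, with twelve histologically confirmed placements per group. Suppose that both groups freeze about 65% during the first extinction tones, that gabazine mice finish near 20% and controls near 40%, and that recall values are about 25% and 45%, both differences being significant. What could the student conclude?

My first question is whether gabazine simply makes mice move more, since disinhibiting the thalamus could alter arousal and reduce freezing without changing learning. To explain these results, that effect would have to be absent during the first tones, emerge later, and persist the next day. Both groups start at 65%, half an hour after infusion, when the drug should already be acting. Gabazine is also a reversible antagonist, and this small local dose should be gone by recall. Each group retains roughly its final extinction level, which fits a difference in learning much better than a motor effect.

I also wonder about spread. A volume of 0.3 μl is appreciable beside a mouse mediodorsal nucleus, and some drug could reach the paraventricular or intralaminar nuclei or the habenula. Histology confirms the tip position but not the drug's reach. Slow delivery should keep the highest concentration near the target, so this limits anatomical precision without undermining the effect. Unilateral delivery worries me less, because an untreated side would mainly make an effect harder to detect.

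I think the student can conclude that blocking GABA-A receptors in and immediately around the mediodorsal thalamus before training facilitates extinction of tone fear, with no evident change in initial fear expression and with a benefit of about 20 percentage points remaining 24 hours later. This suggests that local inhibition normally restrains extinction. It does not establish a separate effect on consolidation, distinguish synaptic from extrasynaptic receptors, or show that the fear memory was erased.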